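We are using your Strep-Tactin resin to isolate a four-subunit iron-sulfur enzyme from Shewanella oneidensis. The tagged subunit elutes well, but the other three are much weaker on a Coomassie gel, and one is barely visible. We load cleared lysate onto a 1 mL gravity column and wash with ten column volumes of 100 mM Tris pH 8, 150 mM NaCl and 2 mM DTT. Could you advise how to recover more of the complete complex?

The most likely explanation is that the tagged subunit is made in excess of its partners, especially if it is expressed alone from a plasmid. The complex may also be coming apart on the column. To distinguish these, run the lysate, pellet, flow-through, individual washes and eluate on a gel, and put some eluate through gel filtration. Partners leaching into the washes suggest dissociation, whereas a stable complex plus a separate peak of tagged subunit suggests overproduction.

1. If the tagged subunit is in excess, lower the induction, express the whole operon with any maturation genes, or tag the chromosomal copy. Moving the tag to the scarcest subunit selects for complete complex, and also helps if the present tag obstructs an interface.
2. If the partners wash off, load concentrated lysate, cut the wash to five 1 mL portions, and finish within an hour or two in the cold. Add 10% glycerol, and compare pH 7.5 with 50 and 150 mM NaCl on a small scale. Stay above pH 7 for good binding.
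3. If the brown colour, absorbance near 410 nm or activity fades, oxygen may be destroying clusters and loosening the assembly. DTT alone won't prevent this, so lyse and purify in a glovebox with degassed buffers. Conditions that protect clusters don't always preserve subunit contacts, so compare subunit ratios with a matched prep in air before scaling up. If this is an anaerobic respiratory enzyme, grow the cells anaerobically with the appropriate electron acceptor and about 100 µM iron.
4. If the partners are in the pellet, one may be a membrane anchor, as is common in Shewanella. Solubilise with 1% DDM and keep 0.03% in the wash and elution buffers.

Small subunits bind less Coomassie, so divide each band's intensity by its molecular mass before judging the ratios, and confirm the faintest by mass spectrometry.

For the next run, I would combine lower induction, glycerol and the shorter wash, then collect the intact complex by gel filtration. Pool fractions by co-elution of all four subunits as well as specific activity, since an incomplete complex can still be highly active.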